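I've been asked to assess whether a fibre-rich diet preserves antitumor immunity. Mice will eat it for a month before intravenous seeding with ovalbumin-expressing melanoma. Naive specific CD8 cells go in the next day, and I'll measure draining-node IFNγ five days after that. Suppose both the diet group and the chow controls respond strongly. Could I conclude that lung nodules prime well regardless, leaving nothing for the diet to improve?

I'd be testing the system while it is still reacting to being set up. A temporary stimulus shared by both groups can lift both and conceal a deficit that appears later.

My temporary stimulus is probably the dying inoculum, activating antigen-presenting cells. Two strong responses would say little about established nodules, and I might abandon the diet without ever testing it against a defect.

Day 1 can be the exception. Within a week, small nodules can supply enough antigen to activate naive cells in tumor-free nodes, while those cells largely fail to acquire IFNγ. Neither invasion nor progressive growth is needed. Since other groups get mixed results, I must confirm this in our chow-fed mice.

I'll keep day 1 as a positive control and compare diets using day 7 transfers, alongside unchallenged recipients. One cohort gets CD69 staining at 24 hours, and another IFNγ staining at five days. If chow-fed mice show activation with little IFNγ, I can then ask whether the diet restores it.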